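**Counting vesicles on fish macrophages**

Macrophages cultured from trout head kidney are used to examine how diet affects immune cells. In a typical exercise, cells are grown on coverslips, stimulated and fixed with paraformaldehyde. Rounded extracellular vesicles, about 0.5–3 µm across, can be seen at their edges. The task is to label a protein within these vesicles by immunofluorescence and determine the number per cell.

Large vesicles remain much more fragile than their parent cells after fixation. A mixture of only 0.01% SDS and 0.004% Triton X-100 can dislodge them, making the customary 0.1% Triton unsuitable. Apply 0.0015% SDS with 0.0006% Triton in PBS at room temperature for 8 minutes, followed by one careful rinse. Losses of around half should still be expected, so the result is a minimum. Because these conditions come from a mouse cell line, verify labeling in trout cells and measure retention by transmitted light before and after processing.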